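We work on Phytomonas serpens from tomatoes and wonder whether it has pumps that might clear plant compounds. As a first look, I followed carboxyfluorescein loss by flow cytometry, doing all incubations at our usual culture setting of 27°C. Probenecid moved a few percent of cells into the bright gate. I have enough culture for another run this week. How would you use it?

I would split it between 37°C and 27°C. In Trypanosoma cruzi, assaying at growth temperature can make inhibition look several times weaker, probably because controls export slowly. Your small shift could have the same cause.

At each temperature, load for 30 minutes, wash and allow 30 minutes of efflux, with vehicle, about 7.5 mM probenecid or 600 µM indomethacin throughout. Separately, pretreat for an hour with 40 mM azide in glucose-free PBS. These conditions may not transfer to Phytomonas, which lacks azide's usual respiratory target, so include 1 mM iodoacetic acid and check loading and survival against matched controls.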